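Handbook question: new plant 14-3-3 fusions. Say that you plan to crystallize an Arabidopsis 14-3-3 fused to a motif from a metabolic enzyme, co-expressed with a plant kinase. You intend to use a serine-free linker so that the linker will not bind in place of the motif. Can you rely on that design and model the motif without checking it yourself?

No. Backwards linker binding can happen in human 14-3-3σ fusions made with PKA, but it is not established for your system, and removing serines is untested.

1. Use glycine or alanine anyway, preserving the spacing, because the change is nearly free.
2. Trace each tail from the conserved C-terminal tryptophan in a map calculated without peptide, including symmetry mates. Counting identifies the bound residue, whereas copying assumes it.
3. Refine candidates identically in both directions where density is poor, and compare omit maps to distinguish them.
4. Keep the construct if the intended residue binds forwards.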